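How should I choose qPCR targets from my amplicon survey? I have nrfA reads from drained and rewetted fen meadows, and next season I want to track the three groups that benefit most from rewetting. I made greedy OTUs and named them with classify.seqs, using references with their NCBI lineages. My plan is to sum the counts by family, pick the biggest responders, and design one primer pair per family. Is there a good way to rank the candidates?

Your families come from organismal lineages, which nrfA does not follow. A family can carry several divergent gene clades, so its total may mix opposite responses and resist a single primer pair. Similar genes also occur across phyla, splitting classifier votes, so your best targets may be sitting in unclassified Bacteria.

Relabel before ranking. Place each reference gene copy in a published clade using a protein tree, leaving uncertain ones unassigned. Retain environmental clones within clades, with their empty ranks padded. Then attach the clade to every rank: `CladeC_Bacteria;CladeC_Phylum;` and onward to genus. Votes now pool by clade.

Rebuild your OTUs with OptiClust at 97%, since greedy clustering can merge responders with nonresponders. Reclassify, starting at a bootstrap cutoff of 50, and sum by clade plus deepest supported taxon. Rank those groups by their response to rewetting.

The accuracy of these labels is not well established, so tune the cutoff on held-out references and verify your candidates on the tree before ordering primers.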